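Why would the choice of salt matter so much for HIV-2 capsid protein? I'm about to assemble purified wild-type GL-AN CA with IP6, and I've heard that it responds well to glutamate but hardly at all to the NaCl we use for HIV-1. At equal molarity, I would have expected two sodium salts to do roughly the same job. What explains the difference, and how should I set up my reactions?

**Best answer:** Use 1 M potassium glutamate at pH 7.0, and run NaCl beside it.

Assembly of this protein depends on the anion, so matching molarity doesn't make two salts equivalent. With IP6, it gets going within seconds to minutes in about 1 M glutamate, whether the cation is sodium or potassium. Matched NaCl gives little or nothing. That identifies the ingredient that matters, although it doesn't tell you the molecular mechanism.

NaCl at 3 M or more can work, but unreliably. Dialysis into 3 M NaCl at 4 °C gives no detectable assembly even with IP6. The anion is probably responsible there too, but temperature, buffer and mixing also differ from the working recipe.

Here is what to do:

1. Dilute CA to 200 µM in a final mixture of 1 M potassium glutamate, 50 mM potassium HEPES at pH 7.0 and 1 mM IP6.
2. Incubate for one hour at 37 °C. You should get cones and tubes with some spheres. Watch the pH, because spheres dominate below 7.
3. Results differ between labs, so test the salt effect yourself. Divide one batch among 1 M sodium glutamate, 1 M NaCl and 3 M NaCl, changing nothing else.
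4. Follow absorbance at 350 nm, then look for ordered particles by electron microscopy, since aggregates scatter light too.

If only glutamate gives particles, make the switch. If 3 M NaCl also does, chloride works for your protein at the higher concentration. If both 1 M salts give similar speeds and shapes, you don't need glutamate. If everything fails, examine the preparation and consider that the recipe may not have transferred.

For your first run, copy the whole potassium glutamate recipe before adjusting any part of it.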